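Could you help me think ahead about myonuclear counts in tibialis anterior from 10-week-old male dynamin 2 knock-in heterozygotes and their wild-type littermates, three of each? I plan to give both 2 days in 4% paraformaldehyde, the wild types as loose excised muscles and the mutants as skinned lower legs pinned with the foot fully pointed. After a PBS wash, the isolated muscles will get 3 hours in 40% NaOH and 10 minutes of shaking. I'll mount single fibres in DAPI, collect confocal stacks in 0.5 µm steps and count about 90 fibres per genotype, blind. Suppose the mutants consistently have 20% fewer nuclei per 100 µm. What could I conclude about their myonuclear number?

Your measurement has fibre length as its denominator, so consider what sets that length in each group. Tibialis anterior lifts the foot, which means pinning the foot fully pointed stretches it. The excised wild-type muscles have no such tension and can shorten as they fix. Paraformaldehyde preserves those different lengths, and stretching spreads the same nuclei over a longer distance.

To give 20% fewer nuclei per 100 µm, the mutant fibres need only be 25% more extended. As rough estimates, sarcomeres might be 2.0 to 2.3 µm in a loose muscle and 2.6 to 3.0 µm in a stretched one. A difference of 2.2 versus 2.75 µm would produce your entire result. Because mounting follows genotype exactly, the bias would be consistent across animals and survive blind counting. The shared NaOH treatment may swell or shrink both sets, but you can't expect it to restore cross-linked fibres to a common sarcomere length.

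There is also the difference between density and total number. If the mutant fibres have a different number of sarcomeres in series, even a correctly matched density won't translate directly into nuclei per fibre. That is a smaller concern here, and it matters only if you claim whole-fibre totals.

You therefore couldn't conclude that the mutants have fewer myonuclei. Your preparation alone is likely to produce a deficit of about this size, although a real one could lie underneath. Fix both genotypes on the bone at the same ankle and knee angles, then dissect them. Measure sarcomere length in each counted segment from its striations and report nuclei per sarcomere, calculated as nuclei per 100 µm multiplied by sarcomere length in µm and divided by 100. That correction could also rescue samples already fixed. A deficit that survives it would support fewer myonuclei, and counts along intact fibres would establish the total.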